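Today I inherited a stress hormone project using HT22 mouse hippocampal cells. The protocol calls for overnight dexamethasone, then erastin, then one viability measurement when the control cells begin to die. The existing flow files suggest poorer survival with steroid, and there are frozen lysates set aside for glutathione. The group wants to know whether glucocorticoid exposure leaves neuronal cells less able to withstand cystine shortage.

What bothers me is that we stop just as the controls start dying. In kidney tubular cells, dexamethasone can mean more erastin death at 16 hours but less at 24, apparently because ferritin induction and lower labile iron overcome the glutathione deficit. That evidence covers one line, and HT22 may behave differently, but our protocol could never tell us. Here is my plan.

1. I'll fix pretreatment at 16 hours and take at least five harvests spanning first death to extensive control death. This matters most, so I'll pilot the timing.

2. I'll collect attached and floating cells and score annexin V/7-AAD double negatives as alive. For each replicate and time, R is the live fraction with steroid and erastin divided by that with vehicle and erastin. To call a reversal, I need R below 1 followed by R above 1, plus a treatment-by-time interaction. A curve area could bury both effects.

3. I'll confirm any late advantage by LDH release and C11-BODIPY oxidation, and check rescue with ferrostatin-1 and deferoxamine. If cumulative death falls within an arm, I'll look for lost cells or regrowth.

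4. I'll pair glutathione with ferritin heavy chain and labile iron, early and late, including steroid-only cultures. For iron, I'll use 1 µM FerroOrange for 30 minutes in serum-free medium and read immediately, unwashed. High ferritin can coexist with sensitization, so a blot cannot demonstrate protection.

5. I'll compare sorafenib, FINO2, RSL3 and FIN56, each over its own killing period. A blank result with RSL3 wouldn't rule out an effect with erastin.

6. I'll titrate dexamethasone and knock down its receptor, which should remove protection and blunt ferritin induction if the same mechanism applies. Since the iron account is correlative, I'll also try ferritin knockdown.

Should this reach mice, I'll assess cell death, function and inflammation separately.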